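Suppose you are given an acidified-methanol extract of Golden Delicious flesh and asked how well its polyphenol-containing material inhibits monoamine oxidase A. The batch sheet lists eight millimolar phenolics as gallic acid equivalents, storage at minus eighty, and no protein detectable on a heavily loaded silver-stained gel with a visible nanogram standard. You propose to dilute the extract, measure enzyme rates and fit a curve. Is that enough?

The line to notice on that sheet is the empty gel lane. Silver staining is sensitive, plenty of sample is loaded, and the visible standard tells you that the stain works.

Why would anyone care about protein in a methanol extract? Because Annurca apple flesh, extracted in acidified methanol, yields tens of micromolar thaumatin-like protein along with its phenolics, and the fraction holding that protein inhibits our enzyme at low micromolar levels. With such a sample, you could give polyphenols more credit than they deserve. You would have to take the protein out and compare the same batch before and after.

Here, however, the question is already answered for the very batch in your hand. Carry-over on that scale would show on such a gel. A column would cost you time, dilute the sample and risk losing phenolics, with no detectable protein to remove.

So go ahead with your dilutions, match the controls for solvent and pH, and fit the curve. Report the potency of this polyphenol-containing extract in gallic acid equivalents.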